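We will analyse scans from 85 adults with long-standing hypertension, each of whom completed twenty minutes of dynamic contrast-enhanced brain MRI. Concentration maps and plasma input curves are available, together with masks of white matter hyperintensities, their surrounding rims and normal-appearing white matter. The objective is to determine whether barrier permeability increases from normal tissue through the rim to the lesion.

The obvious first analysis is a paired comparison of Patlak slopes (PS). However, PS combines permeability with vessel surface, so we will examine plasma volume (vp) alongside it.

After excluding voxels with T1 above 4000 ms as fluid, we will derive both parameters from regional mean curves. We will tabulate vp by region, since laboratories disagree on its direction in lesions and rims. A plot of PS against vp will check overlap, linearity and similarity of slopes.

We will run `mmrm(PS ~ region + vp + us(region | id), data = d)` with and without vp, presenting both sets of contrasts, their confidence intervals and the vp effect. Secondary analyses will separate within-person from between-person vp, add age, sex and vascular risk, match tissue depth, and substitute extended Tofts estimates.

The unadjusted gradient will represent leakage per tissue volume. If it survives adjustment, it will support, but not establish, increased permeability. If it vanishes, we will not declare the barrier intact, because lesions may contain fewer, wider vessels whose plasma volume overstates their surface.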